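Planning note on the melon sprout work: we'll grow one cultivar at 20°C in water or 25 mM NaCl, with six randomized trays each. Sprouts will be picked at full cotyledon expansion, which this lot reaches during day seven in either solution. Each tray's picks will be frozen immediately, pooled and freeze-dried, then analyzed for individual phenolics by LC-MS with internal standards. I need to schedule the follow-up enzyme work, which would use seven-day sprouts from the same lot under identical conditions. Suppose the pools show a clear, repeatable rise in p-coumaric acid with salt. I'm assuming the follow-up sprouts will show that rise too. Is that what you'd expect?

The expectation depends on whether the follow-up sprouts will be equivalent to those in the pools. Phenolic content changes quickly during germination, and salt often slows development, so harvesting by stage in one experiment and by age in another could compare different things. Here, however, the lot reaches full cotyledon expansion during day seven in both solutions. The two harvest rules select nearly the same material, and a difference of hours is unlikely to erase a clear, repeatable effect.

The sprouts also change their own trays. They take up water, which can concentrate the salt, release exudates, and shade one another as they expand. These effects depend on density and duration, but identical conditions should reproduce them. Early picking could disturb the remaining sprouts, although the interval is short and both treatments receive that handling.

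The next possibility is that the rise arises during processing. Immediate freezing limits wound responses and enzymatic oxidation, freeze-drying removes differences in water content, and internal standards reduce the risk that salt distorts the LC-MS response. Pooling hides variation between individual sprouts, but six randomized trays per treatment still provide true replication.

None of these gives a good reason for the two harvests to diverge. The seven-day sprouts are very likely to show the p-coumaric acid rise too, though its size may vary somewhat, and the enzyme work can be scheduled as planned.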